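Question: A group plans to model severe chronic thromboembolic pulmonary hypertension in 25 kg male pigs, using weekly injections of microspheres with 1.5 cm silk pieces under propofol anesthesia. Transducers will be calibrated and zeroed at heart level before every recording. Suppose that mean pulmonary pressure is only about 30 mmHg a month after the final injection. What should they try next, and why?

Model answer: A measurement offset is unlikely, since calibration and zeroing precede each recording. More telling is that everything injected is small relative to the vessels that need closing. Flow carries such objects toward the tips of a branching system, and increasing their number does not reliably move the blockage upstream.

The beads and short silk would therefore be expected to leave the large pulmonary arteries open. The group might wrongly decide that pigs need heavier dosing, a vasoconstricting drug or ligation.

They should check the site of obstruction by angiography, then change the strand length. Long silk by itself forms persistent main and lobar plugs, probably through entanglement. A length of 15 cm works, though it is not proven optimal. In each weekly session they should flush in 15–30 size 0 strands, one at a time in saline, treating first the left side, then the right beyond the cranial lobe branch, then the left. Injection ends above 40, 45 and 50 mmHg respectively, or sooner with complete occlusion, declining output or mean systemic pressure under 60 mmHg. Four weeks afterward, survivors should have a mean pulmonary pressure near 50 mmHg.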